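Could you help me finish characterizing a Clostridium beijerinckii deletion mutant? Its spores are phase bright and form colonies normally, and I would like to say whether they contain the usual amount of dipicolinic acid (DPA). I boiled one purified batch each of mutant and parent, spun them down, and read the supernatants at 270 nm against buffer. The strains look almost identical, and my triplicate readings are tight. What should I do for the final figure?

Most people would convert those absorbances to DPA and report no difference. However, nucleotides and proteins also absorb at 270 nm, and spores with almost no DPA can give a high reading before they are ever boiled. Triplicates simply repeat that bias. This background is known from Clostridium difficile mutants, and its frequency elsewhere is unknown, so test your own strains.

1. Make about three independent preparations per strain. Count the spores, because DPA loss can change the number per OD600 unit.

2. Give every preparation its own unboiled control. This matters most, since background varies between batches. Take two 1 ml aliquots of about 2 × 10^7 spores each, and boil one for an hour while the other sits at 37°C.

3. Pellet the spores and read both supernatants. Report the raw values and ΔA270 = boiled − unboiled. A high starting value that barely rises suggests interference or leaked DPA.

4. Confirm by adding 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, measure fluorescence with excitation at 270 nm and emission at 545 nm. A strong unboiled terbium signal suggests leakage or premature germination.

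5. Prepare DPA standards in the same buffer, as phosphate can suppress the signal. Within the linear range, DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

6. Spike DPA into the extracts. If you recover it, believe terbium wherever the assays disagree.

7. Look for wet heat sensitivity and reduced density. Phase brightness and normal colony formation do not exclude a defect.

8. If DPA is absent, sporulate again with 100 µg/ml DPA. Rescue points to a synthesis defect, while failure suggests an uptake defect without proving it.

Until then, your matching readings leave the mutant's DPA content undecided.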